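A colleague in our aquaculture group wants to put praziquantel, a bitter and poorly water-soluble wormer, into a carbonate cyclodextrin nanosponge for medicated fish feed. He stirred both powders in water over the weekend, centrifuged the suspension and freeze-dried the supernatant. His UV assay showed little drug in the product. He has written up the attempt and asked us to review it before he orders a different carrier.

Such a reading reflects only drug that stayed in the supernatant. Most praziquantel probably never dissolved, and any loaded sponge that sank was discarded.

Before reordering, he should check that the polymer stays solid and free of tackiness in absolute ethanol. He can then stir it at 5 mg/mL in a clear 10 mg/mL ethanolic drug solution for two days, filter it off and dry it thoroughly. Plentiful dissolved drug can outweigh weaker binding, sometimes improving loading about tenfold. Experience is limited, so parallel soaks in water and 50% ethanol, filtered alike, should decide.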